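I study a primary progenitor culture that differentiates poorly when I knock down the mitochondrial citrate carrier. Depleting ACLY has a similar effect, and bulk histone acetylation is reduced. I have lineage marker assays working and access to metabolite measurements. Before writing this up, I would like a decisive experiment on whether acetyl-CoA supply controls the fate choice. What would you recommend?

A quick acetate rescue could lead you to reject a correct mechanism. You might add ACSS2 and acetate, see plenty of acetyl-CoA but no differentiation, and conclude that the metabolite is irrelevant. However, its source can matter. In airway basal cells deficient in citrate export, this treatment makes ciliated differentiation worse, whereas imported citrate partly restores it. Acetate can replenish histone acetylation in certain other cells, so yours need a direct test.

1. Establish that the carrier's transport activity matters. Express knockdown-resistant wild-type SLC25A1 or an inactive mutant such as R282H, match their protein levels, and look for rescue by wild type only.

2. Make citrate replacement your central experiment in the carrier knockdown. If the cells lack SLC13A5, express it to admit citrate across the plasma membrane. Run it with and without citrate, and measure intracellular citrate. Without evidence of uptake, a negative result means little.

3. Look up or measure the acetate in your complete medium. At roughly 2 mM, adding more may produce no extra acetyl-CoA.

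4. Ask separately whether acetate can substitute. Cross empty vector or ACSS2 with basal or added acetate in both control and knockdown cells. Analyze these eight conditions for changes in either direction.

5. Measure accessibility and H3K27 acetylation at a lineage regulator early, then its mRNA and mature cell abundance later. For airway cultures, that means FOXJ1 chromatin around day 2 after airlift and ciliation around week three. Follow a second lineage, such as goblet cells, to recognize a general block.

If citrate restores some differentiation, that and your ACLY result support a requirement for the citrate route. Should the bypass fail, be cautious about claiming separate pools. Whole-cell measurements cannot resolve them, and you must check the control cells for harm from ACSS2 itself.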